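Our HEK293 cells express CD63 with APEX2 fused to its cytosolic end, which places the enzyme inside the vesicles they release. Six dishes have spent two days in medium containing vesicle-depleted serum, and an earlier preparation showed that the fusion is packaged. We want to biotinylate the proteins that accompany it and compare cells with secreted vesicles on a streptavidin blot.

Most people would add biotin-phenol and peroxide to the dishes, then isolate the vesicles. Consider how the signal arises, though. A protein is tagged only if enzyme within roughly 20 nm makes radicals during the one-minute pulse. At that moment, secreted vesicles are scattered through the medium, where they can remain undetectably labelled while cells label well. Dilution is the suspected cause, although peroxide consumption or radical quenching may contribute. Once the reaction stops, concentration cannot supply missing tags. It follows that concentration should come first.

Remove the untreated medium and label the cells separately. Clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes, ultrafilter about tenfold, and pellet by polymer precipitation. Give the intact pellet 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis.

The evidence is limited and qualitative, so check that your smear clearly exceeds that of a pellet given no peroxide.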